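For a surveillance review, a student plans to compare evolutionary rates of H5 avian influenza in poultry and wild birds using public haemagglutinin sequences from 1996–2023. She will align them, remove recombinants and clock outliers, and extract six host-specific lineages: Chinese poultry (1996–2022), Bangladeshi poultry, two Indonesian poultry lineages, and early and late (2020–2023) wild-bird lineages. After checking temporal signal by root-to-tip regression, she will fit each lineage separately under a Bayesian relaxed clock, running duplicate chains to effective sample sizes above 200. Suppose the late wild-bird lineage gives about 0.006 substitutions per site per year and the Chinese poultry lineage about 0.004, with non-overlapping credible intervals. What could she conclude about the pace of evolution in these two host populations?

If she reported faster evolution in wild birds and proved wrong, where would the error have entered? Root-to-tip regression shows that divergence accumulates, and duplicate chains show convergence. Neither tests whether rates measured over three and 26 years are comparable.

Short windows capture mildly harmful mutations that selection later removes, so they tend to give higher rates. A relaxed clock fitted separately to each lineage does not correct this. The inflation would need to be only 1.5-fold to explain her entire difference, which is quite plausible for influenza with such unequal windows, especially in a recently expanded lineage. Non-overlapping credible intervals offer no protection because they exclude this bias.

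She can report a higher estimated rate for the late wild-bird lineage over its sampling period, but cannot conclude that the virus evolves faster in wild birds. The window probably explains a substantial part of the gap, possibly all of it. She should refit the Chinese poultry data in three- to four-year windows with similar sampling density and adequate temporal signal, then do likewise for the other lineages. If poultry rates rise towards 0.006, the host interpretation loses its support. A gap that persists across matched windows and lineages would be much better evidence.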